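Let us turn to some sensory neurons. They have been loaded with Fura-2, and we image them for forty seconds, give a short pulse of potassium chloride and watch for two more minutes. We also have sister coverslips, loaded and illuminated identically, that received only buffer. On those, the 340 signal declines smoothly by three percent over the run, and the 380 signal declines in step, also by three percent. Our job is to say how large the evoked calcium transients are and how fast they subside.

A hasty answer would quote the top of the ratio trace as the response, and that would overstate it by the whole resting ratio. We need to subtract a baseline. Can it be a single number for each cell?

Remember when it cannot. If the two wavelengths fade at different rates, the ratio creeps even while calcium is steady, and recovery looks too fast or too slow. You then have to fit an exponential to the frames before the stimulus, carry it forward and divide it out. But look at our buffer coverslips. Both signals keep 97 percent of their brightness, and 0.97 divided by 0.97 is one. The fading is equal, so it cancels. We can use an ordinary constant baseline, and fitting a drift curve would gain us nothing.

First, line up the images and take off the background at each wavelength. Divide 340 by 380 and extract a trace for every neuron.

Second, average that neuron's values over the opening forty seconds. Throw out any that lie more than two standard deviations away, average again, and subtract this number from the entire trace. We use the opening frames because calcium may still be high at the end.

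Third, find the peak. Call its height A and its time tp. That height is your amplitude, in ratio units.

Fourth, fit the falling phase with A·exp[−(t − tp)/τ]. Here τ is the time taken to drop to about 37 percent of the peak. Its reciprocal is the rate constant, and A/τ is the initial speed of recovery in ratio units per second.

Last, plot the residuals, because neurons need not follow one exponential. If a cell levels off above rest, add a constant to describe that plateau. And if a dim cell with a tiny response gives you an enormous τ, suspect noise before you believe it.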